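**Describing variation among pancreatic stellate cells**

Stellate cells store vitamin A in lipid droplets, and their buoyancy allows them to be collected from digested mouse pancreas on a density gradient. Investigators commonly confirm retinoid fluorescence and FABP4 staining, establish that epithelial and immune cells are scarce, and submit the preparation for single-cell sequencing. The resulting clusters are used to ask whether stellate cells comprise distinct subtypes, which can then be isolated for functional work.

Naming every large cluster as a stellate subtype risks giving that name to mesothelium. These surface cells accompany stellate cells through isolation, pass the routine checks, and share Fabp4, Pdpn and Pdgfra expression. They can constitute roughly a third of a preparation, although this estimate is tentative and each laboratory should determine its own.

Clusters expressing Msln and Upk1b without Dpt should therefore be labelled mesothelial and removed. Subtypes are defined only after reclustering the remaining fibroblasts.

The same distinction is made at the bench, at the stage when cells will be used. An aliquot is co-stained for GPM6A and SCA1, giving the mesothelial and fibroblast fractions of all nucleated cells, and qPCR compares Msln and Upk1b with Dpt and Ly6a. Where mesothelium is appreciable, SCA1 selection is added to a retinoid-positive sort that excludes F4/80, CD31 and CD45. Both assays are then repeated. No cutoff has been validated, but at least 90% fibroblasts and under 5% mesothelium is a practical aim. Comparing Acta2 with unsorted cultures checks for activation caused by sorting.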